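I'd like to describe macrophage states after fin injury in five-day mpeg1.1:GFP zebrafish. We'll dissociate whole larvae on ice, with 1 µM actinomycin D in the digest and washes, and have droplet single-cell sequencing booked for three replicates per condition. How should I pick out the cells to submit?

Dissociation can imitate an injury response, but your cold digest and transcription inhibitor already address that. The natural choice, GFP, relies on one identifier that other things may share, much as PCR on a gene's final exons can unknowingly count a second RNA containing them.

Such sharing does harm when everything selected is measured together under one name. In bulk libraries from this line, metaphocytes, dendritic-like cells, NK-like cells and neutrophils, which all express *mpeg1.1*, have their transcripts passed off as macrophage RNA.

Your readout keeps the cells separate, however, and each one's transcriptome supplies its identity. The sort only has to enrich. Collect live, non-autofluorescent, GFP-positive singlets, with no further reporter. Then cluster and annotate as you normally would, and compare the macrophages across your replicates.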